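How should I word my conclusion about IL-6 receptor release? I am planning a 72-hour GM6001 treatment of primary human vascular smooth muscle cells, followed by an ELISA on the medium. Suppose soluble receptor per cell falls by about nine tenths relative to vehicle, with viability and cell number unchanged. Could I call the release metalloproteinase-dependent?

Yes. Inhibitor screens can mislead when a weak effect is used to dismiss ADAM17. That risk arises with FAS in these cells, where GM6001 does little but ADAM17 knockdown lowers release, and it calls for testing two shRNAs.

Your scenario has strong inhibition at a non-toxic dose, so the ordinary interpretation holds and you need no knockdown to support it. Present receptor per cell against matched vehicle controls, together with viability. Because GM6001 inhibits many metalloproteinases, leave the enzyme unnamed and conclude that release is metalloproteinase-dependent.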